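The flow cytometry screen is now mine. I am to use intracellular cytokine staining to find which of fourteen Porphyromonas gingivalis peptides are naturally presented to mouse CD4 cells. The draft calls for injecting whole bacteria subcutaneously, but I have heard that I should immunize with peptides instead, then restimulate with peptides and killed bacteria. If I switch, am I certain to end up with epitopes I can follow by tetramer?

No, because a peptide can pass both restimulations and still fail as a tetramer. Switching is nevertheless the right choice. Subcutaneous P. gingivalis priming can give a negative peptide recall for a real epitope. The support is only one gingipain epitope, with priming success unchecked, but I won't delete candidates on such a result.

Using a cytometer doesn't rescue the draft, since staining also needs enough expanded cells. Perhaps whole bacteria prime weakly, or perhaps they spread the response too thinly. Giving peptides in adjuvant avoids either difficulty.

I need two pools of seven, at 100 µg per peptide with 25 µg LPS in incomplete Freund's, plus adjuvant-only animals. On day 12 I'll divide the CD4 cells, with presenting cells, among peptide, killed-bacteria and control cultures. The bacterial cultures are my test of processing, so they need time for uptake before I block secretion.

I'll resolve positive subpools in new mice, make tetramers for single peptides that pass both tests, and keep those that enrich more cells from colonized mice than from shams.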